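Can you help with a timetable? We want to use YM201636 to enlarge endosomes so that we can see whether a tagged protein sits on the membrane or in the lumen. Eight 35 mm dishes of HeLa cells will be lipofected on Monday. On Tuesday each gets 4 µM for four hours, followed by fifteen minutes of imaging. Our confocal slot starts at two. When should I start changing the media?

Your timetable needs room for the changeover between two treatments in one vessel. Remnants of the first survive a quick exchange, and can leave less of the second available to the cells. With YM201636 there is a specific warning from the bench: it precipitates readily with transfection reagents, though how and by how much are unknown. You could spend your slot on endosomes too small to distinguish rim from lumen. Spotting some vacuoles beforehand wouldn't prove full delivery, as mild ones form at only 100 nM.

Allow about ten minutes per dish for at least three washes with complete medium. The overnight wait has not been shown to replace them. Warm at least 64 mL for the eight dishes, plus enough for a transfected vehicle control, and prepare the drug in a fresh portion. Begin at 9:50, giving the first dish three drug-free washes of about 2 mL, and dose it at 10:00. Dose the others at fifteen-minute intervals, finishing at 11:45. Compare each with the identically washed control for new particles, after dosing and before imaging, and if any appear, repeat with more washes.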